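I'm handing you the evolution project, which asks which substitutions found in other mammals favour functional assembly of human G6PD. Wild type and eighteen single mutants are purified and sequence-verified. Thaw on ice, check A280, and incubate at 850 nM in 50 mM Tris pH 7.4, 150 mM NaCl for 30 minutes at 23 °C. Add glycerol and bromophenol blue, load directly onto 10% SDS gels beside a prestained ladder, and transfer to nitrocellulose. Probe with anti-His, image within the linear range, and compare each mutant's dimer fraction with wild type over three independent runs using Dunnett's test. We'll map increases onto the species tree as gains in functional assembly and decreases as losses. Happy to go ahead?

If we follow the protein from tube to membrane, the early steps look reasonable. The variants are sequence-verified, A280 lets us match concentrations, and the buffer is mild. G6PD assembly depends on pH, salt and bound NADP+, but common conditions give us a fair starting comparison. The shared His tag makes mutation-dependent detection unlikely, and imaging within the linear range avoids saturation.

Then we load an SDS gel. That reports dimers faithfully when the subunits are covalently linked or unusually resistant to detergent. Human G6PD forms its active dimers and tetramers through noncovalent contacts between folded subunits, and nothing in our protocol locks those together. Leaving out heat, reducing agent and SDS from the loading mix doesn't protect them, because the protein meets SDS as soon as the run starts. We should expect most native assemblies to fall apart.

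We might still see a band at roughly 120 kDa, but what would it contain? G6PD has several cysteines, and with no reductant present it could form disulfide-linked pairs during storage or unfolding. Incompletely denatured protein could contribute too. A destabilising substitution that exposes a cysteine might then score as a gain, while a well-assembled enzyme runs entirely as monomer. Those differences could repeat across all three runs and pass Dunnett's test, leaving us mapping oxidation or detergent resistance onto the tree.

Even a true dimer fraction would be ambiguous. A mutant that favours active tetramers would appear to have lost dimers, while another could dimerise well and be catalytically poor.

I wouldn't go ahead as written, because I'm confident this readout carries a serious risk of misclassifying the mutants. We should make two changes. First, replace the blot with a solution measurement such as SEC-MALS, at matched concentrations in the incubation buffer, counting monomers, dimers and tetramers. Second, measure specific activity on the same preparations before calling any shift a gain or loss of functional assembly.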